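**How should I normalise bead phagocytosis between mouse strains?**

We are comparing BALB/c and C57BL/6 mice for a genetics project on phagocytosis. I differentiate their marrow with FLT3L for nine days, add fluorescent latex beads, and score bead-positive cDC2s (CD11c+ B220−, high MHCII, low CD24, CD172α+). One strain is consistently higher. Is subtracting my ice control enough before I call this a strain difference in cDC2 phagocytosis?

Keep the ice control for surface binding, but first check whether you are comparing the same cells. Your gate also admits CD115+ CX3CR1+ precursors, which are much better at eating beads than cDC2s and much worse at priming T cells. They can be around half the events, so a strain that yields more of them will look more phagocytic even with identical cDC2s. They belong to the DC lineage, so don't count on a monocyte dump channel to remove them.

Add antibodies against CD115, CX3CR1 and CD83 in channels clear of your beads. Chill everything after the incubation, as surface CD115 is easily lost. Inside your current gate, draw CD115/CX3CR1 quadrants from fluorescence-minus-one tubes. The double negatives are your cDC2s, with CD83 marking the mature ones. For each strain, report the frequency and background-corrected uptake of precursors, immature cDC2s and mature cDC2s.

That rough proportion comes from C57BL/6 cultures in a single lab, so measure it in both your strains. A difference that persists within matched cDC2 subsets would support your interpretation.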